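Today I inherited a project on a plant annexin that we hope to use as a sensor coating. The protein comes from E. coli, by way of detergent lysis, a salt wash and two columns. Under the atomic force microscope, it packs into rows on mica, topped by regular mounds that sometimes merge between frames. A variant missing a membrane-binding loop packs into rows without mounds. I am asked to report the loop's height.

I cannot call that height the loop's yet. Merging suggests something fluid, perhaps E. coli lipid that stayed on through purification. Lipid held by the loop would follow the rows and be absent from the variant, just as the loop would. Images alone are weak evidence, so I need chloroform and methanol extracts of each protein and of blank buffer. I will run them on thin-layer plates beside bacterial phospholipid standards and our detergent. Until the chemistry is done, my report will call the mounds putative co-purified lipid clusters.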